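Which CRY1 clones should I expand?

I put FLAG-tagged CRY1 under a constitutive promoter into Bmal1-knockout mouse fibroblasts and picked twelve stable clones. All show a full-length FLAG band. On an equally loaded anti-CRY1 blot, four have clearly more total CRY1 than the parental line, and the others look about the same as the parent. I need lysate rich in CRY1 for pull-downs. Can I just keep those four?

Most people would take the clones with the most total protein, and here that is right. That screen can fail when constitutive CRY1 inhibits CLOCK-BMAL1, reducing endogenous CRY1 and the PER proteins that protect it, so that a working clone holds less CRY1 than its parent. Your cells lack BMAL1, however, so that loop is already broken and the transgene cannot turn it down. Expand the four strong clones, check that their levels hold after a few passages, and go ahead with your pull-downs.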